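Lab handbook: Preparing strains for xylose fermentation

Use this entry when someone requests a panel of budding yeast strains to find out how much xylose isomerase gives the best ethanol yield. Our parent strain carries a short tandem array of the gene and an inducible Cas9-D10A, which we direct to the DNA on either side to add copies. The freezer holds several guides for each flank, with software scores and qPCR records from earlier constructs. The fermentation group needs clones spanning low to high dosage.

The panel depends on the guide pair, so settle that first. Aim for one strong nick and one moderate or weak nick.

1. Rank the guides by measured single-nick expansion, or with a plasmid reporter in which nick-induced recombination restores fluorescence. Software scores predict expansion poorly.
2. Put a strong guide on one flank and a different guide, with roughly a third to half of its solo rate, on the other. Copies arise when broken forks restart out of register, but two strong nicks can give less than their summed rates or fail outright. Simultaneous breaks may obstruct repair, although this is unproven.
3. Include a weak partner as another candidate. A guide that does almost nothing alone can multiply a strong guide's effect.
4. Keep a replication origin inside the repeated unit, because it improves expansion.
5. Set up each guide alone, each pair and a no-guide control in the finished construct. Strength depends on position, so the freezer records are only a shortlist.
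6. Induce at least three cultures per condition for about three days, and measure mean copy number by qPCR. Sum log2(final density / initial density) across passages to count generations. Calculate rate = (final copies − initial copies) / generations, so that growth differences do not distort the ranking.
7. Calculate synergy = pair rate / sum of solo rates. Values above one suggest cooperation. Test the interaction by two-way ANOVA, correcting for multiple comparisons.
8. Choose the pair with the highest absolute gain, since tiny solo rates inflate ratios. If expansion stalls, try weakening one side.
9. Isolate clones across the dosage range, confirm tandem structure with long reads and compare ethanol yields. Intermediate dosage may perform best, and one nick may suffice to reach it.

This advice rests on few guide pairs and establishes no optimal ratio, so repeat the comparison for each new construct.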